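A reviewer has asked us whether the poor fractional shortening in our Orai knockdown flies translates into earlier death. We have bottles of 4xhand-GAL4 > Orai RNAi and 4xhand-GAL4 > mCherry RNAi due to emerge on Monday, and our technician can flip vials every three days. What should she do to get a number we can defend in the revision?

Have her cut off both wings on each fly's day of emergence, including mCherry controls and knockdowns that look normal. Match the CO₂ exposure. Report the wingless control median lifespan minus the wingless Orai median.

With 4xhand-GAL4, Orai knockdown blisters and tears wings, likely because hand is also active in wing hearts. Leaving them attached can more than double the apparent cardiac deficit. The mechanism is unconfirmed, but parallel winged vials will show how much wings contribute. Also start tinC-GAL4 crosses now. That driver spares wings, so agreement would strengthen your reply.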